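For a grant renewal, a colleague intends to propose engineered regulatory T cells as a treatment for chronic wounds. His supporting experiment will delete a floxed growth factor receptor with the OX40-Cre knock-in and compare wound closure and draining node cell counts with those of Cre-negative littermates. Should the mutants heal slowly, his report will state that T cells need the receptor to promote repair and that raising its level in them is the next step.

Comparing littermates is standard, but it cannot locate the defect, because this driver recombines a Rosa26 reporter in healthy epidermis and follicles. He could safely write, "Healing is slower in mutants, possibly through receptor loss in keratinocytes." Writing "T cells need this receptor" would overreach, as would inferring germline deletion from a skin biopsy band. He should quantify deleted and intact alleles by PCR in sorted keratinocytes, T cells and B cells from healthy mice of both genotypes. If keratinocytes are recombined, he should try mutant versus control marrow in irradiated Cre-negative hosts before proposing the therapy.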